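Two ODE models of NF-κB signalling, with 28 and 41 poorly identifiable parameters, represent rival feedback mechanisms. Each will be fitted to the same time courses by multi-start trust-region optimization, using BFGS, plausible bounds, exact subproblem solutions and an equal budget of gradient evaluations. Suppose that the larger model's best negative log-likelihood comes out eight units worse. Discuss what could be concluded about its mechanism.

The comparison assumes that both searches reach their optima, yet both rely on exact answers to approximate local problems. Solving such a problem perfectly guarantees the greatest predicted improvement. The real improvement may be smaller than a cruder step would achieve, because the solution also responds to whatever the approximation gets wrong.

Here the approximation is the BFGS Hessian. With biochemical models, exact steps often yield fewer successful starts per gradient evaluation than steps within the gradient–Newton plane, and sensitivity to Hessian error is the probable cause. Equal budgets need not handicap both models equally. A missed optimum always makes a model look worse, so the gap could lead to rejecting a correct mechanism. It would show only that this search found no better fit.

Since the solver effect is inconsistent between laboratories, it must be tested on these models. Fit each with both exact and two-dimensional steps from identical starts. For each model, pool the runs and count those within two negative log-likelihood units of its best value. Examine each solver's successes alongside its successes per gradient evaluation, because quick termination can conceal lost fits. Spend the remaining budget on the two-dimensional solver unless the exact one is plainly superior, and compare mechanisms once each model's best value has been reached repeatedly.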